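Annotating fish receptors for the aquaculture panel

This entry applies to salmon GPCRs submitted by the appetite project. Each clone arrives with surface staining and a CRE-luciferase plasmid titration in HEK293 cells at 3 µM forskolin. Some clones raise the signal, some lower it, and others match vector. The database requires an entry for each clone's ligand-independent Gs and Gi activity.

1. Enter flat clones provisionally as "no net change." Simultaneous Gs and Gi activity can cancel at every plasmid dose, even with reporter range to spare.

2. Calibrate forskolin per line, then retitrate at zero, submaximal and high levels (initially 0, 5 and 50 µM). Weak background stimulation favors seeing Gs, whereas strong stimulation favors Gi.

3. Express luminescence as receptor/vector, keeping cells, total DNA and treatment identical, because the treatments move the baseline too.

4. Always disable each pathway, since forskolin reversal alone is only lightly documented. Use pertussis toxin at submaximal forskolin to uncouple Gi/o, though not Gz. An increased ratio supports Gi/o, and dose-dependent values above one indicate Gs.

5. Run Gαs/olf knockouts beside parental cells to uncover suppression by Gi. If the forskolin window collapses, restore it with receptor-uncoupled, C-terminally truncated Gαs.

6. Include known constitutive Gs and Gi receptors to verify the interventions, and confirm assignments by dissociation BRET, which bypasses transcription.

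7. Reserve "neither detected" for clones flat throughout. Record the host line, because salmon tissue may differ.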